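A virologist might reasonably suppose that untreated, refrigerated virus remains native. However, the fusion protein of respiratory syncytial virus spontaneously switches shape, and its original form can be largely gone within days. An antibody that recognizes both shapes goes on reporting plenty of protein.

Drug metabolism has a similar trap. Radioactivity can be recovered almost completely from processed plasma although one labeled metabolite has disappeared, probably by turning into another. In each case a broad check passes while a delicate component changes during handling.

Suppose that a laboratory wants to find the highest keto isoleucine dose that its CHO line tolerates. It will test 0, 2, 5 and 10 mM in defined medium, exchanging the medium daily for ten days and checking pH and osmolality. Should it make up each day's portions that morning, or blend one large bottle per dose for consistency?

The bottles correspond to the stored virus and the extract, while pH and osmolality are the broad checks. Neither would reveal the loss of a trace nutrient. If such a loss increased with dose and limited growth, deficiency would resemble toxicity, and the tolerated dose would be set too low.

The nutrient known to be at risk is riboflavin. Semi-quantitatively, 10 mM keto isoleucine can cut it to about a third before cells are added, whereas thiamine remains essentially level despite forming adducts. Daily preparation is the better starting choice, but it is unproven, because the rate is unknown and even fresh medium can be affected. Exclude light, and measure riboflavin at every dose, both at use and after a cell-free day under culture conditions. Where it falls, restore it, verify the level, and see whether tolerance changes.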